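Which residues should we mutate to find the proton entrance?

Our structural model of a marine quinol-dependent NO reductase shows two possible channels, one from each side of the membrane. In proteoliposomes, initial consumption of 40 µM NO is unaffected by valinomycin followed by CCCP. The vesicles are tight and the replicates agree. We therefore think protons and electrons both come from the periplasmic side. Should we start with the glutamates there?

An unchanged rate can be the sum of two opposing effects. Removing the gradient speeds up an electrogenic enzyme, while valinomycin can slow it directly. Losing about a third of the activity would erase a 1.5-fold stimulation, however tight the vesicles. Keep both channels on your list for now.

Evidence for this inhibition is limited to one enzyme, so check yours in detergent, where gradients cannot form. Compare valinomycin, CCCP and their mixture with solvent, using your normal doses and donor. Then treat fresh liposomes only with a protonophore that left activity intact. Adding it after valinomycin leaves the inhibitor in place.

Your initial slopes are also suspect, because 40 µM NO may inhibit uncoupled vesicles more than coupled ones. Let separate treated and untreated runs finish, and divide their slopes at the same point within 5–10 µM NO.

A ratio near 2 that survives donor controls would undermine your reason for dismissing the cytoplasmic channel, without proving that route. If it remains near 1, measure membrane potential directly before ordering primers.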